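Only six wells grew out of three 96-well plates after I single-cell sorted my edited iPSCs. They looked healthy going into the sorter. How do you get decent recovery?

My best bet is that the cells are dying from dissociation and sorting stress in the first day or two. Six of 288 is about 2%, and 20 to 40% is realistic for many lines. I'd change these together, in order of likely benefit:

- Improve the recovery medium. Use StemFlex or mTeSR Plus with CloneR2 or the CEPT cocktail, which usually outperform Y-27632 alone. Sort into 100 µL per well on laminin-521, coated at about 0.5 to 1 µg/cm².
- Sort gently. Use a 100 or 130 µm nozzle at 20 psi or less, a low event rate and a viability dye. Return each plate to the incubator immediately, since the medium turns alkaline in air.
- Start with recovered cells. Wait about a week after editing unless you need a transient marker. Harvest at 50 to 70% confluence with Accutase after an hour in 10 µM Y-27632, keep it in the sort buffer, and aim to finish within 30 minutes.
- Disturb them less. Spin plates at 100 g for a minute, leave them for 48 hours, then feed with supplemented medium. From day four, change half the medium every other day, and score at days 10 to 14.

Before sorting, deposit test drops on a plate lid and check all four corners, because misalignment looks just like poor survival.

To locate the problem, include a few wells with 100 sorted cells, a hand-diluted plate and some sorted parental cells. Good growth only after hand dilution implicates the sorter, while growth only in the 100-cell wells points to single-cell culture conditions. If parental cells do much better, suspect editing stress or the edit itself.

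As a fallback, seed 500 to 1,000 cells per 10 cm dish and pick isolated colonies, subcloning any with mixed genotypes. Genotype your six survivors too, and check keepers for karyotype and 20q11.21 gain, which harsh cloning can select for.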